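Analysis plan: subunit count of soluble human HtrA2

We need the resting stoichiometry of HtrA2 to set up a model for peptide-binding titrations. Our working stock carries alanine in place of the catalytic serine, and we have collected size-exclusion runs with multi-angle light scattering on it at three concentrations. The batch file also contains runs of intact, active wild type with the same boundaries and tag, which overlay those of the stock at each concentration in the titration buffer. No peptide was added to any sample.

Calculate the subunit count directly from the working stock and use it in the binding model.

An inactive HtrA can mislead when it is the only form examined, because changing the catalytic serine to alanine can favor assemblies that the natural enzyme does not form at rest. Here the batch file settles that question. Active wild type behaves identically under the relevant conditions, which makes the stock an acceptable substitute.

The analysis will proceed as usual:

1. Set baselines and peak limits for the scattering and refractive index signals.
2. Calculate molar mass across each peak, using a refractive index increment of 0.185 mL/g.
3. Divide that mass by the sequence mass of one tagged chain.
4. Check that the mass is level across the peak and consistent among the three loads.
5. Report the subunit count with its uncertainty, the buffer and the concentration range.

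A ratio near three will be accepted as a trimer, the established form of human HtrA2. Neither refolding nor further cloning is required. The assignment will describe the soluble protein before peptide is added.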